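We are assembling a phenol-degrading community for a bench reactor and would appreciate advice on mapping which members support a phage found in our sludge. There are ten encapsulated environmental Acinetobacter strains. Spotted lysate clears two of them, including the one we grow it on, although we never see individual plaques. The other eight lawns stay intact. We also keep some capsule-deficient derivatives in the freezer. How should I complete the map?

First find a strain on which this phage makes countable plaques. Try dilutions on those capsule-deficient derivatives, since the best indicator need not be the propagation host. Until you have one, a negative titration tells you nothing.

Treat all ten lawn results as open. Clearing does not prove multiplication, and an intact lawn may hide a strain that produces phage in suspension, even with no dip in optical density. That is known for A. baumannii. Its frequency in environmental relatives is uncertain, so your own broth results must settle it.

For each member, start three 6 ml cultures from a hundredfold dilution of an overnight, with phage at 10^4 PFU/ml. Shake for three days at the normal growth temperature, moving 60 µl into 6 ml fresh medium each day. Count filtered samples on the indicator before every move and at the finish. Run the propagation strain as a positive control, plus tubes lacking cells and tubes lacking phage.

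Mere carryover ends near 1 PFU/ml. Add a link to your map when counts remain detectable and far higher, with both negative controls blank at the end. Where phage vanishes but the positive control works, enter "no infection detected".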